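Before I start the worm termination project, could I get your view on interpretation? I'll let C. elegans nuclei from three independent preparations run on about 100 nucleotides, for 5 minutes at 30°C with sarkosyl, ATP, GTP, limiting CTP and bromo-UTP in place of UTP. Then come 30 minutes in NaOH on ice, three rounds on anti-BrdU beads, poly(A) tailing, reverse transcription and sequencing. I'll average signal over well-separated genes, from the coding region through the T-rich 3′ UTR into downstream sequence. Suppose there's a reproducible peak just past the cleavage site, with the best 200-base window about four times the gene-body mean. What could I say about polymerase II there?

My first reading is that polymerase II accumulates just past the cleavage site. Run-on signal reflects the density of engaged polymerases, and if the same traffic passes through the gene body and the downstream region, higher density means that each polymerase spends longer there.

What gives me pause is that you label and capture through bromouridine, and worm gene ends are T-rich. Could those fragments just be recovered better? To explain the peak, they would need about a fourfold advantage. As a rough estimate, 100 nucleotides of coding sequence contain 25 to 30 uridines, against 35 to 40 in a T-rich stretch. Even if overall recovery were proportional to uridine content, that would give only about 1.3 to 1.5 times the signal. The real advantage is probably smaller, because even after hydrolysis, typical labelled fragments from either region carry many bromouridines, ample for binding in each bead round. CTP is the limiting nucleotide, so polymerases shouldn't be stalling at T runs for lack of label either.

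The position helps too. The 3′ UTR is itself T-rich, so a signal driven by composition should rise across it, whereas your maximum lies beyond the cleavage site. The run-on can shift signal downstream by up to about 100 nucleotides, which limits how finely you can place the peak, but it doesn't create a fourfold pile-up. Uridine content might adjust the height a little, but it is too weak to account for it.

So the first reading holds. Averaged over these genes, engaged, elongation-competent polymerase II is roughly four times as dense in that window as in the gene body, consistent with slowing or pausing during 3′-end processing and before release. The decline in signal beyond the peak will show you the zone over which polymerases terminate, which is a good starting point for your project.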